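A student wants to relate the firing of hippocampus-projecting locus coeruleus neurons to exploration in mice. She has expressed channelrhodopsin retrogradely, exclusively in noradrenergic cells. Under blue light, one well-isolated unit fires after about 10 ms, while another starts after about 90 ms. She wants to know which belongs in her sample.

Expression is confined to noradrenergic cells, which apparently inhibit their neighbours, so delay points to slow charging. Photocurrent I depolarises a membrane with resistance R and time constant τ by IR(1 − exp(−t/τ)). Reaching threshold, ΔV away, takes t = −τ ln(1 − ΔV/(IR)). Assuming 36 ms, 220 MΩ and 10 mV, 200 pA takes 9 ms and 50 pA takes 86 ms.

Latency thus reflects photocurrent. Include both units if 1 s pulses consistently raise firing above the preceding second with matching waveforms. Findings across laboratories are mixed, so check with collision tests in your preparation.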